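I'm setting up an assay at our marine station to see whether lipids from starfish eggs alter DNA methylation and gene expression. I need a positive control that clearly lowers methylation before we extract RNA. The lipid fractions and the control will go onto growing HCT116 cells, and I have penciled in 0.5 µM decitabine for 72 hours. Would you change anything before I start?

Your choice is sound. Decitabine becomes unreliable when invertebrate embryos receive it, because it can halt development before giving useful demethylation, and several inhibitors then need comparing. Here the starfish only supply the lipids. HCT116 is a dividing human line in which decitabine's activity is well established.

Keep 0.5 µM for 72 hours, seed sparsely enough for continued growth, and add fresh drug every day. Include matched solvent wells and check viability. Harvest DNA and RNA together, confirm the expected substantial fall in methylation, and proceed with your expression measurements.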